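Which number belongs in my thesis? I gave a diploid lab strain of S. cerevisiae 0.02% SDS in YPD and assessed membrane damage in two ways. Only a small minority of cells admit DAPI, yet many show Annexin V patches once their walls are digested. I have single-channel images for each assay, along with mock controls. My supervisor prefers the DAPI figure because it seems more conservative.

**Accepted answer:** Neither is ready. DAPI can undercount severalfold, as wounds apparently reseal quickly when calcium is available. Compare untreated, SDS, 20 mM EGTA, and SDS plus EGTA samples. A jump only in the last supports transient wounding, although EGTA may exaggerate it.

Annexin V overcounts because old division sites also display phosphatidylserine. Restain with Calcofluor white, discard patches at chitin rings, and retain those at chitin spots, which indicate wounds. Report the percentage of cells with patches outside scars. Scar labeling is thinly documented, so look for it in your mocks.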